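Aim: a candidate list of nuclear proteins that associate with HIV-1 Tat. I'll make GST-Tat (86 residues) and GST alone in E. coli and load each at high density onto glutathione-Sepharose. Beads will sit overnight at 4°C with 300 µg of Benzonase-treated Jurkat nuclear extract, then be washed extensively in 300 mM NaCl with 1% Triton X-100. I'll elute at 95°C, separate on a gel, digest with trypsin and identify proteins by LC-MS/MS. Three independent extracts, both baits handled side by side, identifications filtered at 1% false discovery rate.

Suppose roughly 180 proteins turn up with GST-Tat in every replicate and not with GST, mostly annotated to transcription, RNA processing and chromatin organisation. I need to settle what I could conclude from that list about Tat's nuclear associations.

Could bacterial GST-Tat be unable to bind normal partners such as cyclin T1? It lacks mammalian modifications, and some molecules may be misfolded or obstructed by the tag. However, Tat is small and flexible, largely folding on its partners, and densely loaded beads need only a fraction of it to be competent. Any failure to bind would also remove proteins from the list, which would matter only if I claimed completeness or interpreted absences. I am doing neither.

The positive identifications are well supported. They recur in three independent extracts, are absent with GST handled alongside, and survive 300 mM salt and detergent. Benzonase reduces bridging through DNA or RNA. The functional annotations also fit Tat's role in transcription.

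I can therefore report roughly 180 candidate nuclear proteins that reproducibly associate with GST-Tat in vitro, directly or within complexes, mainly from the transcription, RNA processing and chromatin machinery. That meets the aim and gives me a sound list from which to choose proteins for validation in cells.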